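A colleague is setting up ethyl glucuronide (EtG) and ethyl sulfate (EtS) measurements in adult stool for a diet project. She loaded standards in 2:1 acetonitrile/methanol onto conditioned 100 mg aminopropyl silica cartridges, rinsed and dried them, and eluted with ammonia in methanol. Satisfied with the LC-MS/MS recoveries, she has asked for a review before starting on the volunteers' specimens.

Standards cannot reveal the matrix that methanolic ammonia also releases. Switch to 5:95 ammonium hydroxide (25%)/acetonitrile, which should take off EtS while EtG and impurities stay behind. Afterwards, wash the impurities away with 1% formic acid in methanol, then methanol, and dry the bed. Recover EtG with 3% formic acid in methanol. Use 1 mL throughout and evaporate the two eluates separately.

These conditions come from meconium, so stool needs its own optimization. Analyze each fraction from spiked stool, and weaken the acid wash if it contains EtG.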